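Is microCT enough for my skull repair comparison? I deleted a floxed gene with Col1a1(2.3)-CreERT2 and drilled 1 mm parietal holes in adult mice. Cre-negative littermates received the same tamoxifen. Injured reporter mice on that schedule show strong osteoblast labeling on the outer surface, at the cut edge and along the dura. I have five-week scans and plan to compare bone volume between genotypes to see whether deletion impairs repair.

Yes, go ahead with microCT as your primary readout.

Pooled volume becomes misleading when a deletion reaches only a minority of the tissue making new bone. That happens with SMA-CreERT2, which largely misses the dural surface, where more than half of the repair bone forms. Unaffected bone then dilutes a local loss, and each surface needs to be traced separately in sections.

Your reporter shows recombination at all three sites, so there is no large untargeted source of new bone to mask the effect.

Use the same volume of interest in every animal, covering the hole and a fixed margin. Keep the scan settings and threshold constant, and analyze the images blind to genotype. With one value per mouse, compare the groups using Welch's t test or a model suited to your litter structure. Report the difference with its confidence interval. If the difference is small, that interval tells you how large a repair deficit remains plausible.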